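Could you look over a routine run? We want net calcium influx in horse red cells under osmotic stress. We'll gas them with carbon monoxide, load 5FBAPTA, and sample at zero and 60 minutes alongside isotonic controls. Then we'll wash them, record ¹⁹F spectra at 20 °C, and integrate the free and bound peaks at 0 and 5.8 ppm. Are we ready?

Calcium picked up during loading needn't trouble you, since your zero-time sample accounts for it.

You are, though, trusting one readout to catch your target in every state, and any state it misses will count as nothing. Microscopists meet this when the dye DiI fills very thin membrane tubules poorly, possibly through uneven partitioning, and real protrusions go uncounted.

Your equivalent would be calcium-loaded chelator stuck to protein. That is the probable identity of a species in human red cells that vanishes at 20 °C, taking around a third of the chelated calcium with it. If horse cells behave similarly, your influx will be too low.

Run a pilot first. Wash in calcium-free saline, freeze and thaw, and record at 20 and 37 °C, including cells given calcium and ionophore. If warming uncovers a broad peak near 7.3 ppm that grows with calcium entry, switch to lysates at 37 °C and count that peak as calcium-bound.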